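A vaccine researcher would naturally assume that cells which barely stain for HIV envelope protein display little of it. Yet an abundant protein can look faint because a neighbouring sugar chain shields the antibody's site. Antibodies directed elsewhere on the molecule show that it is there.

A biochemist may likewise expect any soluble histidine-tagged protein to stick to a nickel column. Fusions with positively charged peptides often run through, possibly because the tag is hidden, and a mild detergent improves their capture. In both cases, poor binding is easily mistaken for a lack of anything to bind.

Consider a problem in planning replicates.

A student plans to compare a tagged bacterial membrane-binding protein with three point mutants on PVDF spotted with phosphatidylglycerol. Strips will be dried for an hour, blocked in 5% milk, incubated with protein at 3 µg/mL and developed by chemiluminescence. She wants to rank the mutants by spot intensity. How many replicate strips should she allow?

Her ranking relies on access to one small feature, on a surface that has already been coated. The lipid head group is in the position of the envelope site or the tag, and milk proteins may obstruct it, though this is unproven. Pre-blocking can leave phosphatidylglycerol spots faint and erratic, so mutants that retain binding could appear inactive. Replication cannot restore a signal that every strip has lost.

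She should change the order before choosing a number. No second probe or extra detergent is called for. Each dried strip should go directly into freshly made 5% milk in PBS with 0.1% Tween 20, with the protein already mixed in, for 1.5 hours at room temperature. A pilot of three strips per protein, blocked and bound simultaneously, should then show the scatter from which to set the final number.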